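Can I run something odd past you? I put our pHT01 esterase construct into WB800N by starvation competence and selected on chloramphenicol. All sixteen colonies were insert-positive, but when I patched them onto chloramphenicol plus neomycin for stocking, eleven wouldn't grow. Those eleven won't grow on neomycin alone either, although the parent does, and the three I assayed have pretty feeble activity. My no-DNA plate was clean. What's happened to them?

My best bet is that your plasmid recombined with the chromosome. WB800N carries an old pBR322-derived plasmid at ispA, which shares bla, the ColE1 origin and cat sequence with pHT01. Its neo cassette disrupts that cat, so recombination can restore chloramphenicol resistance and remove neo without establishing free plasmid. An integrated esterase cassette would still pass insert PCR but could give feeble activity through lower gene dosage.

The other candidate is a second Bacillus in your competent culture, such as 168. It would be neomycin-sensitive, its proteases could explain the poor activity, and even a minority can dominate the transformants if it is more competent.

Restreak all sixteen, since leftover transforming DNA can fool colony PCR. Patch them on skim milk agar and on hygromycin (about 100 µg/mL), with the parent and 168 as controls:

- Little or no halo with hygromycin resistance points to recombination.
- Clear halos and hygromycin sensitivity mean the wrong host. Confirm by PCR across the nprE or aprE deletion, and check your parent glycerol for halo-forming colonies on antibiotic-free milk agar.

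Assay the five double-resistant clones, remembering that integrants can also retain neo. Miniprep them, two feeble clones and the parent (first use 1 mg/mL lysozyme, 30 minutes, 37 °C), and run uncut and digested DNA beside your construct. Stock two active, halo-free clones with intact free plasmid.

If none passes, switch to a host without vector remnants, such as KO7. Otherwise, retransform from a verified single colony grown on neomycin, selecting on 5 µg/mL chloramphenicol plus 10 µg/mL neomycin, and repeat the plasmid check.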